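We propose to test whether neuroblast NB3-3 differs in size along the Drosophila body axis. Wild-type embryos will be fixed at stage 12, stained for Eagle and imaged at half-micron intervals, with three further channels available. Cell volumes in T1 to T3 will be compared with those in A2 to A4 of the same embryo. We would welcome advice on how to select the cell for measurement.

The comparison requires one label to pick out the same cell in two regions. Yet a marker's list of owners is only as complete as the survey behind it, and any unlisted owner gets recorded under someone else's name. Immunologists meet this when they remove mouse neutrophils with antibody to Ly6G. In allergic lungs many eosinophils carry Ly6G too and can be lost, probably directly, so their effects are credited to neutrophils.

Here the classical list of four Eagle-positive cells fits the abdomen, but stage 12 thoracic hemisegments have five. The additional neuroblast, provisionally NB3-4, stands where NB3-3 would be expected. Selection by position would compare different cells, and could either create or conceal a size difference.

I recommend using the free channels for Msh, Engrailed and Deadpan. Confirm neuroblasts with Deadpan, and set aside the Engrailed-positive NB6-4 and NB7-3. Among the remaining Eagle-positive cells, both NB3-4 and the anterolateral NB2-4 express Msh. The proposal should define NB3-3 as the one without Msh, and expect it one place further laterally in the thorax, immediately beside NB3-4.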